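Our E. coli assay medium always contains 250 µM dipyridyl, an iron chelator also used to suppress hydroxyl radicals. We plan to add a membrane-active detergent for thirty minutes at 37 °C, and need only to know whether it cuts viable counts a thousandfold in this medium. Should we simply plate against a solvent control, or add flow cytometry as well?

You are combining two agents, and one that cells tolerate alone can turn harmful once the other has injured them. Dipyridyl can raise the radical signal, DNA damage and killing from a membrane-active compound, although results across labs are mixed. Whenever you use it to infer a mechanism, check that it lowers the signal in co-treated cells, and cross-check without oxygen.

To mislead you, however, the interaction needs a claim about why cells die, or how they would fare without chelator. You are asking how many die in a medium that always contains it. Any extra killing belongs in your answer.

Simply plate. Use three independent cultures, calculate log10(solvent count / detergent count), and see whether it reaches 3.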